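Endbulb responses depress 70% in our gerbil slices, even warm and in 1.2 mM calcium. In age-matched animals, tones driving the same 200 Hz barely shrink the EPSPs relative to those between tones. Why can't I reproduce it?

You are probably comparing different baselines. Your slice's first response comes from a rested synapse, whereas many auditory nerve fibres fire spontaneously at tens of spikes per second, up to about 100. The EPSPs between tones are therefore already depressed. If spontaneous firing holds them at 35% of rested size and 200 Hz takes them to 30%, you would see only a 14% drop in vivo from a synapse that depresses 70% in the slice.

I'd work through it in this order:

1. Give the slice the same history. Stimulate with Poisson trains averaging 20, 50 and 100 Hz for 30 to 60 seconds, or until amplitudes settle. Step straight to 200 Hz for your tone duration, then resume the background without a pause. Normalise to the background responses, as you do in vivo. If the extra depression becomes small, you have your explanation. Watch for stimulation failures during long trains, which can masquerade as depression.
2. Match the measurement. If you are comparing slice EPSCs with in vivo EPSPs, driving force, potassium conductances and spikes can compress the voltage changes. Repeat in current clamp and use the EPSP's initial slope in both preparations. Compare the same number of events too, and check that small EPSPs aren't being missed during tones.
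3. If a gap remains, consider lower release probability in vivo, for example through presynaptic GABA-B receptors. Around 1 to 2 µM baclofen in the slice shows whether this could flatten the train, though demonstrating it in the animal takes a local antagonist.

Before cutting more slices, plot your existing in vivo EPSP sizes against the preceding interval, and tone-evoked depression against each cell's spontaneous rate. The quietest cells should depress most. A flat interval plot doesn't exclude standing depression, since full recovery takes seconds and natural gaps are rarely that long.

For predicting what the endbulb does during hearing, use the conditioned slice responses as your baseline.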